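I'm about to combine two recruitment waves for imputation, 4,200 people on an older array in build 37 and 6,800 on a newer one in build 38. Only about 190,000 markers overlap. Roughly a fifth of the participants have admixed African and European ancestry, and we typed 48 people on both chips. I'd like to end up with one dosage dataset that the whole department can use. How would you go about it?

I'd impute each wave separately against the same reference panel, then merge the dosages. Cutting down to 190,000 shared markers first would cost accuracy, especially on African ancestry haplotypes.

- Run QC on each array, requiring about 98% call rates for samples and variants. Check sex, and assess heterozygosity and Hardy-Weinberg (p < 1e-6) within ancestry groups. Use the shared markers to find relatives and duplicates across waves.
- Lift the older wave to build 38, then check strands and reference alleles in both. Drop unmapped markers and palindromic SNPs with minor allele frequency above 0.4. Your 48 pairs should now agree at over 99% of shared calls.
- Impute with identical panel versions and settings, keeping ancestries together. TOPMed suits your admixed participants well. If consent rules out uploading, run Beagle or Minimac4 locally with high-coverage 1000 Genomes.
- Merge on chromosome, position and both alleles, keeping variants with imputation R² of at least 0.3 in both waves. Supply a stricter default list with R² of at least 0.8 in both and frequency above 1%.
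- Keep the 48 in both imputation runs and compare their dosages by frequency bin, since there are too few to judge individual rare variants. Afterwards, retain one copy each, usually from the newer chip.
- Run a GWAS with wave as the outcome, adjusting for ancestry PCs, and flag the hits as likely artefacts. Repeat it within the admixed group, where problems can otherwise be hidden.

Release PGEN or BGEN files, checking that conversion preserves dosages (PLINK 2 needs dosage=DS on VCF import). Include per-wave R², PCs from shared genotyped markers, kinship, and a README telling everyone to adjust for wave. Keep the unfiltered files for rare variant work.

If an outcome is closely tied to wave, such as most cases being on one chip, adjustment won't rescue it. For that study, impute everyone together from the shared markers, accepting lower accuracy for less array bias.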